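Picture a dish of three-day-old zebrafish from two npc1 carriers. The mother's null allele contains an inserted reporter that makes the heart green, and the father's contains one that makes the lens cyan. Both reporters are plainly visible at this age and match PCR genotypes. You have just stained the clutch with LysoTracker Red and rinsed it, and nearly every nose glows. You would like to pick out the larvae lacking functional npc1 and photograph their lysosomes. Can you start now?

Some of you will want to wait, and I can see why. When the red dye is your only clue to genotype, picking now goes badly. Normal larvae load almost as brightly as mutants, and there are three times as many of them. In that case you give the clutch about two hours in dye-free water, let the siblings fade, and collect the fish whose olfactory placodes still shine.

But look at what these parents passed on. Each broken copy of the gene carries its own label. A larva with a green heart and cyan lenses has inherited both, however much red dye it happens to hold. Two hours of washing would add nothing to that identification.

So yes, start now. Anesthetize a few at a time in 0.16 mg/ml tricaine, check both reporters and keep the double positives, which should make up about a quarter of the dish. Larvae with neither marker are your wild-type controls. Then photograph both groups with the same settings, at the same interval after staining.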